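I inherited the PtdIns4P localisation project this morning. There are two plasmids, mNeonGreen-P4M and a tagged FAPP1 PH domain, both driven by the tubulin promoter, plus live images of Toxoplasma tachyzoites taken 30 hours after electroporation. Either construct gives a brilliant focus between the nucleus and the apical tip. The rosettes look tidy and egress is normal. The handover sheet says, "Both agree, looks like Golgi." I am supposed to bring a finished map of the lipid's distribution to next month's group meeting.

Agreement is less comforting than it sounds, because both probes bind tightly and both are heavily expressed. Either can cause dense granule cargo to accumulate in a knot of vesicles and then light it up. Healthy rosettes are entirely compatible with that. What I really need to know is whether the focus exists when no probe is present.

So the central experiment is a GRA3 stain of probe-free parasites alongside the transfectants. I will include P4M K568A, which cannot bind, but I must look at its cargo too. Its own fluorescence would go diffuse whether the pool were native or induced. Viewing GRA3 alone, I will tally dispersed, clustered and absent granules, covering at least 50 vacuoles per condition in each of three replicates.

For the map itself I want GOLPH3, a far weaker binder, as a single copy of the domain. Even that can misbehave when very abundant. I will sort cells from every construct by total brightness and accept only the range with the same granule pattern as probe-free cells.

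Then I will assign compartments by co-staining TgSORTLR for the trans-Golgi. A focus rich in GRA3 with little TgSORTLR would fit an induced cluster. FAPP1 has to be imaged live, since fixation disperses it, so I will record its brightness before fixing and staining those cells. I also need to note which cells are starting to divide, when P4M goes to the Golgi and leaves the clumped cargo behind.

If doubt remains, electron microscopy should help. Cluster vesicles are roughly 150 nm wide, against about 250 nm for proper granules.

At the meeting I will show only pools seen with undisturbed cargo, probably a juxtanuclear stack and fine apical puncta, without claiming which holds more lipid. Any probe-dependent focus gets labelled as induced. I cannot say that it enlarges a normal intermediate, and lipid sequestration is only the likely explanation.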